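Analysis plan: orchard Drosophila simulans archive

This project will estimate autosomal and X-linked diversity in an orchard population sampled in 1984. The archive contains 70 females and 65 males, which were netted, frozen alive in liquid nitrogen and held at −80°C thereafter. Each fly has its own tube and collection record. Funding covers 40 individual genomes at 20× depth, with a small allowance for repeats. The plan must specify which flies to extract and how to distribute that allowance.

Body size can be a liability in tiny insects left to dry on pins. There, preservation appears to outweigh tissue mass, and weak libraries come mainly from the larger females, possibly because they decay longer before drying. Even a 1 mg male can yield a good genome a century later. Findings on this differ among laboratories. Our flies were frozen alive and never passed through slow drying, so selection will follow the usual criteria.

1. We will extract 40 females, which provide more tissue and two X chromosomes each, giving 80 sampled copies of the X.
2. Libraries will be pooled in equal molar amounts, with no repeat funds assigned in advance.
3. The analyst should check the assumption of good preservation in a shallow run, examining insert length, mapped fraction and duplication.
4. After full sequencing, genomes below 10× depth or 80% breadth will receive more reads if unique molecules remain.
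5. Sex will be confirmed by an X to autosomal depth ratio near 1 before diversity is calculated.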